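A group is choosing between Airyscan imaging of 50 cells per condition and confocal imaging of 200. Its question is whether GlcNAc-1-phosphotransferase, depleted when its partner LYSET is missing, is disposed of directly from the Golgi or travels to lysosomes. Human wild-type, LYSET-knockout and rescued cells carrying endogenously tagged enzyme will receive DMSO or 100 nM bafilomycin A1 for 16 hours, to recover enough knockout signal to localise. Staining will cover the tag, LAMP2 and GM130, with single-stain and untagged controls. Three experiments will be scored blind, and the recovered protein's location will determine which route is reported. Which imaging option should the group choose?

Without LYSET, enzyme reaching the Golgi has several possible fates. It could travel to lysosomes and be digested, be extracted from the membrane and destroyed by proteasomes, or be cleaved and released into the medium. Each lowers the cellular signal, but the proposed treatment does not recover them equally.

Bafilomycin blocks acidification and so preserves protein delivered to lysosomes. It does not directly protect protein sent to proteasomes, which would still vanish before staining. If, for illustration, nine molecules in ten were extracted from the Golgi and one reached lysosomes, sixteen hours of accumulation could make that minority almost the entire visible pool. The images would show convincing LAMP2 overlap, and the minor route would be reported as the answer.

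The drug can also change where the enzyme goes. The same proton pump acidifies the Golgi and endosomes, so prolonged inhibition risks disturbing retention and onward transport. Signal beside GM130 could then represent stalled cargo, while lysosomal signal could represent drug-induced escape. Wild-type and rescued cells would expose general mislocalisation, but cannot reveal knockout protein that has already been destroyed. The DMSO knockout sample has too little signal to settle the matter.

At detection, untagged and single-stain controls address background and bleed-through, and blind scoring limits observer bias. Airyscan would separate crowded Golgi and lysosomal structures better, while more confocal cells would sharpen the average. Neither restores the missing molecules, so location after bafilomycin cannot alone determine the route.

The deciding measurement should be a short pulse-chase of the tagged enzyme, immunoprecipitated from cells and medium, comparing vehicle, lysosomal protease inhibitors and a proteasome inhibitor. If lysosomal inhibition prevents most of the knockout's excess loss, report lysosomal disposal. If proteasome inhibition preserves the Golgi-cleaved mature form, favour disposal from the Golgi, whereas rescue of precursor alone would point towards the ER. Partial rescue by both, or recovery in the medium, would require reporting mixed routes or secretion.

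Choose confocal imaging as supporting localisation, and let that chase determine which route is reported.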